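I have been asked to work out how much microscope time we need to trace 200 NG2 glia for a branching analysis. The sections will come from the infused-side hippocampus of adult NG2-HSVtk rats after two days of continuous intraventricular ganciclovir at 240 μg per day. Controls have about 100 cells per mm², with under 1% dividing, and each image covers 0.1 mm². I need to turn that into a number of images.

I need the surviving density first. Resting division tempts me to assume plenty remain, but these glia divide when neighbors die, probably exposing nearly all of them to the drug. I should expect about 85% gone after one day and over 99% after two. That leaves under 100 × 0.01 × 0.1 = 0.1 cells per image, so I would need over 2,000 images. I'll propose collecting at one day, requiring roughly 130. Since labs get mixed results, I'll count NG2/Olig2 double-positive cells in pilot sections before booking.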